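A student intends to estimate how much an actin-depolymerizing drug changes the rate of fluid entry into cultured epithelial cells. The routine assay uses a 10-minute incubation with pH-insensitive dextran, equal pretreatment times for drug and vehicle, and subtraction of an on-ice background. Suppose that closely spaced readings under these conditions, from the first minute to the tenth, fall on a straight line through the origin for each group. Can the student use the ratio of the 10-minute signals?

Let A(t) be the dextran inside a cell, J its entry rate, and E(t) its exit rate. Conservation of tracer gives

dA/dt = J − E(t), with A(0) = 0.

After a pulse of length T,

A(T) = JT − (total tracer lost by T).

Trouble arises when the last term is substantial and a drug reduces it along with J. The two changes then offset each other, as happens with Latrunculin A in rapidly recycling Drosophila S2R+ cells. A pulse of about 1 minute is then needed to expose the entry defect.

At time zero there is no internal tracer to lose, so the initial slope is J. Appreciable exit developing as the cell fills would bend the curve below that slope. Here, both curves stay straight from the origin through the full pulse. The loss term is therefore negligible in both groups, giving A(T) ≈ JT and

A(drug) / A(vehicle) ≈ J(drug) / J(vehicle).

The student should keep the routine 10-minute assay and report its ratio as the relative entry rate.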